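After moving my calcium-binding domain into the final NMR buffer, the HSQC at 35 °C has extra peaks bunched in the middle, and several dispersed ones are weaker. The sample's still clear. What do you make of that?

My best bet is that part of the domain has unfolded because it lost calcium during the buffer change. New peaks around 8 to 8.5 ppm in the proton dimension, with weaker dispersed ones, suggest folded and unfolded forms in slow exchange. A clear sample fits that, and it is often reversible.

These are the causes I would consider, in order.

1. There may be too little free calcium. Phosphate precipitates it, while EDTA, EGTA and citrate bind it. If none is present, titrate in CaCl2 to 2 to 5 mM excess and watch for the dispersed peaks to recover. Otherwise, exchange first into 20 mM MES or Bis-Tris at pH 6.5, or HEPES at pH 7, with calcium.

2. The domain may be marginally stable at 35 °C in this buffer, especially if the pH or salt dropped. Measure the sample's pH, since acidity also weakens calcium binding, and record at 20 to 25 °C. If the extra peaks fade, work cooler or move back towards the old conditions. If you added a detergent such as CHAPS, it may have lowered the melting temperature by favouring the unfolded form. Detergents stabilise some proteins and destabilise others, so check by comparing melting curves with and without it.

3. The protein may have been clipped. This gives sharp central peaks that grow with time, often with new C-terminal peaks near 8 ppm proton and 125 to 130 ppm nitrogen. It needs repurification and EDTA-free protease inhibitors.

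The quickest way to separate these is to check the pH, run a few microlitres on a gel beside the original stock, and record short HSQCs at 25 °C and then with added calcium. Recovery with cooling or calcium points to reversible unfolding, whereas smaller bands mean proteolysis. Intact mass will catch small clips that the gel misses. Use a buffered calcium stock, because binding can release protons and shift peaks.

If the protein is intact but doesn't recover, return it to the last buffer that gave a good spectrum, repeat size exclusion and change one component at a time. Keep the sample at 4 °C meanwhile, and hold off on long experiments until the HSQC is stable overnight.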